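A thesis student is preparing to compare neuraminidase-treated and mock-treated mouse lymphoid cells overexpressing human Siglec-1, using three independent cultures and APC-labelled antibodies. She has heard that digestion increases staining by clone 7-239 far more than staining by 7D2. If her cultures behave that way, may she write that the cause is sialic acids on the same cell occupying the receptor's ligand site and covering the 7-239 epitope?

She may offer that as the leading explanation, but should stop short of asserting it, since altered surface charge, receptor clustering or changes to the receptor's own glycans could also produce the pattern. She can state outright that surface sialic acids hinder 7-239 on these cells, although it binds half-maximally at about 3 nM. Neuraminidase raises its staining, while 7D2 staining rises only slightly.

To document this in her cultures, she should proceed as follows.

1. Wash the cells three times in PBS and divide each culture in two.
2. Incubate one half with 0.4 U/ml Clostridium perfringens neuraminidase for 1 hour at 37 °C, shaking at 700 rpm. Handle the other identically in PBS alone.
3. Confirm digestion by a fall in binding of MAL-II, a lectin that recognizes sialic acids.
4. Stain both halves with 7-239 and with 7D2 for 30 minutes at 4 °C, giving each clone its own tube to exclude interference.
5. Subtract background from each median fluorescence, and divide the treated value by the mock value for each clone and culture.

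The 7D2 tubes matter most. Without them, a reader could mistake the brighter 7-239 signal for upregulation. Additional receptor could lift both signals a little, but would not open a gap between them. Clone 7D2 therefore serves as the reference for abundance, though an inexact one, as its slight gain may come from either improved binding or added protein. Any ligand-binding data should also be kept free of normalization to 7-239, which would cancel some of the increase after digestion.

If the expected pattern appears, she should write: "Surface sialic acids hinder 7-239 binding, most likely by engaging the ligand site of Siglec-1 on the same cell. We therefore used 7D2 to estimate surface receptor levels."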